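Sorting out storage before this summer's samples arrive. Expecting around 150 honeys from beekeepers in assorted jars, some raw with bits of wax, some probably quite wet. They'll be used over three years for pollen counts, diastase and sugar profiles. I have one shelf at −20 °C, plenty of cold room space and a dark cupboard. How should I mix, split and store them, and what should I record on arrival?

I'd freeze small aliquots for diastase and sugars, keep the bulk in the cold room for pollen, and skip the cupboard, since diastase declines at room temperature.

1. On arrival, assign a code and record beekeeper, location, harvest and receipt dates, claimed floral source, feeding, heating, filtering and previous storage. Note mass, crystallisation, wax and any foam or fermented smell.
2. Stir each whole jar thoroughly for at least three minutes, without heating, because crystals and liquid differ in composition. Pick out wax or press through a 0.5 mm sieve, never anything fine enough to remove pollen.
3. Measure moisture by refractometer, first dissolving any crystals in a separate sealed portion. Process anything above about 18% first, and freeze extra above 20%, as wet honey can ferment.
4. Freeze three 12 to 15 g portions in screw-cap polypropylene tubes with headspace, each enough for one round of diastase and sugars. That's 450 tubes, so check they fit. If not, freeze two each.
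5. Refrigerate two 10 g pollen portions and the remainder in airtight containers, since honey absorbs moisture. Crystallisation won't harm the pollen.

Thaw tubes closed and remix before weighing. Measure diastase early if you can, and freeze plenty of aliquots of one honey to run with every batch, so you can spot assay drift over the three years.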